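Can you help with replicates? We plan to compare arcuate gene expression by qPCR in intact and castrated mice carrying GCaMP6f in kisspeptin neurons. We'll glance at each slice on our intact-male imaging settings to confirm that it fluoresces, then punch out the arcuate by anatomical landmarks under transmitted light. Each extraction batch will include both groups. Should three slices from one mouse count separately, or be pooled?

Batch effects would be the common concern, but mixing the groups in each extraction keeps those from masquerading as biology.

You are also viewing two hormonal states through settings made for one. Since a calcium sensor's output varies with cell physiology, that can push one group off scale. Castration can make these neurons several times brighter at rest, enough for stimulated responses to be clipped in an imaging experiment.

Your castrated slices may indeed look overexposed. However, clipping only corrupts an answer that depends on pixel values. An overexposed slice still plainly fluoresces, landmarks determine what you collect, and all your numbers come from RNA. The viewing settings can stay as they are.

Pool the punches from each mouse into one sample, average its technical qPCR replicates, and count each animal once.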